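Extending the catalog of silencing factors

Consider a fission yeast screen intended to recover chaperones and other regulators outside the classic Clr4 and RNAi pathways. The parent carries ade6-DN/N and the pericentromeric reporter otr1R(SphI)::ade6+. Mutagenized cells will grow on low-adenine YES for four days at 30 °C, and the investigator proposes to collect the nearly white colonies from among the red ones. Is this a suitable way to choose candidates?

Pick the nearly white colonies, as proposed. That rule causes trouble when a screen in an ade6 deletion background seeks classic heterochromatin mutants, which are pink and get left behind. This screen seeks chaperones and other nonclassic regulators, some of which are nearly white, so the classic mutants are no loss.

Shades differ between laboratories, so check yours by restreaking candidates beside the parent, a native ade6+ strain and a clr4∆ reporter strain carrying ade6-DN/N. Examine growth on rich medium, but retain slow or temperature-sensitive isolates, because near-white chaperone mutants have both traits.

Next, measure reporter RNA by RT-qPCR. This removes colonies that are white only because a gene needed for pigment has been shut off. Classify the remainder by tlh or cenH transcripts and H3K9me2 ChIP, with clr4∆ and an RNAi mutant for comparison. Color cannot show the extent of heterochromatin loss, since a nearly white mutant may keep its subtelomeric heterochromatin.

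The proposed picking rule suits the goal, and the screen should proceed with it.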